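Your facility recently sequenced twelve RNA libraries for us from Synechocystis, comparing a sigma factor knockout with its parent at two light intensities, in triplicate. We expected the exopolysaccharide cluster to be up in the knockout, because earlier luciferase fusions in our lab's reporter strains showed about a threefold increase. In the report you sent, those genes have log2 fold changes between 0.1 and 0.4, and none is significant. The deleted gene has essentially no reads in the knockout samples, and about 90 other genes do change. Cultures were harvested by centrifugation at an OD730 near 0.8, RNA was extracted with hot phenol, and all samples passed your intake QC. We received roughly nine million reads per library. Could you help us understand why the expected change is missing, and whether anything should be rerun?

The likeliest explanation is that the reporter and RNA experiments differ in strain background or growth conditions, and we wouldn't resequence yet. The absent knockout reads and 90 changing genes support the sample identities and the comparison. Nine million reads in triplicate should normally reveal a threefold increase, provided the cluster has reasonable counts, roughly 50 or more per gene.

First, check whether the reporter strains share the sequenced parent. Synechocystis substrains differ in motility, aggregation and polysaccharide production, which could change the knockout's effect. A polysaccharide gene deleted to prevent clumping might do the same, so if your reporter strains carry such a deletion, base conclusions about normal cells on the intact pair. Then compare OD, light, CO2 and sampling time, since cultures at 0.8 already shade themselves. The fusion could also mislead, because luciferase output depends on metabolism and misses native transcript turnover. Finally, a slow spin can erase differences in short-lived RNAs or leave polysaccharide-rich cells behind.

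To separate these, grow both strain pairs in triplicate under the original reporter conditions. Measure luminescence, harvest by rapid filtration and freeze immediately. Run RT-qPCR on two or three cluster genes and luciferase, using two references that are stable in your dataset.

If native transcripts rise only in the reporter pair, background is responsible. If they rise in both, suspect conditions or harvesting, and new libraries would be worthwhile. If only light output or luciferase RNA rises, the effect belongs to the reporter, and the sequencing result stands.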